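Detergent extraction is meant to reveal whether the lamin mesh lining a worm's nuclei has loosened for meiosis. Yet mutants missing a few lamin phosphorylation sites can extract normally while failing to move lamin into the nuclear interior. Possibly the phosphorylation that remains is all that extraction requires.

In vascular muscle cells, inhibiting cyclic AMP signalling can reduce protein phosphorylation while sparing the maximal effect on calcium, which probably needs only a small pool of kinase. In both cases, a test that is easily satisfied seems to conceal a substantial loss.

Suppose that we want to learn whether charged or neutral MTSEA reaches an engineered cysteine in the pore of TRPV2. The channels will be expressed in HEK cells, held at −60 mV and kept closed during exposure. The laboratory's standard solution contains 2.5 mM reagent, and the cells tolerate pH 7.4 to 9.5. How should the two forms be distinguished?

Raising the pH depletes the charged form, much as mutation or inhibitor depletes phosphorylation, and the modification rate is the test that may be too easily satisfied. A rate that barely falls could lead us to dismiss the very species that reacts.

At one site in the related channel TRPV1, millimolar modification runs near its limit, apparently set by a slow movement that uncovers the cysteine. A tenfold loss of charged reagent only doubles the time constant, and greater thiolate reactivity need not shorten it. For TRPV2 this is a suspicion to be tested.

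Measure the time constant τ at 2.5 and 0.1 mM, at both pH values, reading inhibition after washout. Unlike a simple dose change, pH also alters the target's chemistry, so dilution at fixed pH is essential. Calculate the charged fraction as 1/(1 + 10^(pH − 8.5)). Plot τ against each form's inverse concentration with a free intercept, and favour the form that places all four conditions, in order, on one rising line.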